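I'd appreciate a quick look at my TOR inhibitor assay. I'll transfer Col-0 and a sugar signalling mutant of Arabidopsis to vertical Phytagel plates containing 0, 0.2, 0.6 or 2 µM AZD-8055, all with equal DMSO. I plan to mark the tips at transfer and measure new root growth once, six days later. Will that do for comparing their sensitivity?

An endpoint length adds together every day's elongation, so it understates inhibition that wears off partway through. That happens to wild-type roots on Phytagel with 10 µM rapamycin, which stops acting after a day or two. You are using AZD-8055, whose inhibition is sustained, so the total is a suitable measure.

Divide each line's growth at each dose by its own growth on DMSO, and compare the dose-response curves. Expect Col-0 to be roughly halved at 0.6 µM. Go ahead with your single measurement on day six.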